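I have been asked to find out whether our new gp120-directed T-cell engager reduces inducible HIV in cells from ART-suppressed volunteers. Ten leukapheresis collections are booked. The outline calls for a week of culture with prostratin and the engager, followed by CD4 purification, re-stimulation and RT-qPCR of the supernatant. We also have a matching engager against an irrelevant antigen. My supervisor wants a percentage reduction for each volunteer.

A quick comparison with untreated cells could report prostratin's own effect as killing, because PKC agonist pretreatment can itself lower re-stimulated RNA. A quick comparison with the control engager alone could make the opposite mistake. If prostratin has already depleted or desensitized the responsive cells, a good engager may add nothing visible, and I would call it a failure.

So what I need most is prostratin's effect in each volunteer. It varies between people, and a pilot in others cannot supply it.

I will split every collection into vehicle (V), prostratin alone (A), prostratin plus control engager (C), and prostratin plus active engager (T). I will use replicate cultures, match total engager concentrations and keep antiretrovirals present throughout. On day seven I will purify CD4 cells and re-stimulate equal viable numbers for three days, including the vehicle arm.

Before looking at T, I will write down what counts as a drop beyond replicate variation, calculate A/V and flag volunteers who meet that rule. Next I will check that C/A is near one, since a departure suggests target-independent CD3 effects. C must also sit far enough above the quantification limit to show a further fall. Then I will calculate 100 × (1 − T/C) from replicate medians and compare T with C by rank test.

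I will report everyone, together and by flag, and describe flagged nulls as inconclusive about killing. Perhaps half could be flagged, although that figure rests on little evidence, so I will request extra collections. The flag is not a proven predictor of non-response, and nobody gets excluded.

If a collection runs short, I will omit A and use C/V, remembering that noise in the shared C can exaggerate group differences. Even a clear reduction will show only less inducible RNA, without proving that cells died.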